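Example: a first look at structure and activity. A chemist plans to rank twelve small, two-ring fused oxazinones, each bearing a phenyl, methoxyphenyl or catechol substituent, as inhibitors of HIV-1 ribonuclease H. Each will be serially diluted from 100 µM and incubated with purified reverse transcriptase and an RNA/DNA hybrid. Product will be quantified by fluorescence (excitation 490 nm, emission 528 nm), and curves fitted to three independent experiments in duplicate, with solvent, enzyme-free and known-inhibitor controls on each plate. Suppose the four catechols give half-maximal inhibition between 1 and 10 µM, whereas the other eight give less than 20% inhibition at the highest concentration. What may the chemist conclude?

I'll follow the signal from the hybrid, through cleavage, to the fluorescence reading. A fluorescent compound could add to it and make an inhibitor look inactive. To hide the activity of eight compounds, though, that emission would have to replace the lost product signal across each dilution series. Small bicyclic compounds like these generally absorb in the ultraviolet or violet and should barely be excited at 490 nm, so I find that unlikely. Nor would added fluorescence create the catechols' apparent inhibition.

Could the catechols instead remove something the signal needs? They can bind magnesium, but 1–10 µM compound cannot deplete the usual millimolar supply. Binding the active-site metals would be real inhibition. Absorbing half the light would require an extinction coefficient of roughly tens of thousands or more at these wavelengths, which is implausible even allowing for some coloured oxidation products.

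Finally, I ask what the compound itself might become. Catechols can oxidise to quinones and generate peroxide, either of which can damage proteins. That would need substantial reaction at low micromolar concentration during the incubation. Nothing here points to it, although these curves cannot exclude it, and it would alter the explanation for the lost activity rather than the measured ranking.

The chemist may conclude that the four catechols inhibit RNase H activity in this assay at 1–10 µM, and are at least tenfold more potent than the phenyl and methoxyphenyl analogues, whose IC50 values exceed 100 µM. The catechol is the feature associated with activity in this series. Binding site, reversibility, selectivity and antiviral activity remain follow-up questions.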